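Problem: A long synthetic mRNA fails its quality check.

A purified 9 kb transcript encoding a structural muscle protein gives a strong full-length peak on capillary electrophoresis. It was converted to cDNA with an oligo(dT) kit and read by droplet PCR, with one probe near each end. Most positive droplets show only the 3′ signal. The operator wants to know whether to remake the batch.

Likely cause: An enzyme that stops early turns intact RNA into 3′-only cDNA. Random hexamers will not help, because they copy the ends onto separate molecules. At this length, either approach may miss half or more of the intact copies.

Remedy: Try one-step RT-ddPCR, which encloses the RNA in droplets before copying it. With two regions on purified synthetic RNA, this can come close to electrophoresis.

Keep occupancy low and discount fragments that share droplets by chance. If a and b are the fractions of droplets negative for each assay, and n is the fraction negative for both, linked copies per droplet are L = ln[n/(ab)]. With b representing the 3′ assay, L/(−ln b) is the intact share of molecules carrying that end.

Verification: One-step can also undercount, and its performance varies between laboratories for unexplained reasons. Run RNA of known integrity before rejecting the batch.

Related case: For overlapping cellular transcripts spanning under about 3 kb, tube synthesis can work if you use SuperScript IV and a single gene-specific 3′ primer.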